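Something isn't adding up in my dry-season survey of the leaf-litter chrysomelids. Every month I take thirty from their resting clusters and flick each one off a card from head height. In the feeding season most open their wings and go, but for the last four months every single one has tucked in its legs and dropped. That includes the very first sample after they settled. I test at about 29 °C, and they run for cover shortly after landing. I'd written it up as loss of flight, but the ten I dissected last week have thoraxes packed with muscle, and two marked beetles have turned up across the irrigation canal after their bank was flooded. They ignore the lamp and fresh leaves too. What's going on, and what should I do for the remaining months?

Your beetles have most likely kept the ability to fly but switched their escape response to dropping during dry-season dormancy. The immediate change and full thoraxes four months later argue against muscle breakdown, and ignoring light and food fits diapause. Cold is no explanation at 29 °C. The canal crossings suggest that flooding can provoke flight, though those two could have floated.

For the remaining months, I would do the following:

- Add a monthly wet tile test, since some dormant darkling beetles ignore tossing yet fly to escape wetness. It may not work for chrysomelids, so pilot it now. Half submerge an earthen tile in a caged tray, clear of the walls so they cannot walk away. Put twenty beetles on its wet top and keep twenty dry. Provide twigs for take-off, film through dusk, and count those that fly, stay or enter the water. Flight would settle the question, but staying does not prove inability.
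- Keep the flick test unchanged for comparability, but record "flew" or "dropped" and relabel the result as flight propensity.
- Dissect about ten monthly, scoring muscle, fat and ovaries and checking the hindwings. Compare them with feeding-season beetles, making sure that the packed tissue is fibrous muscle rather than fat body.
- If wetting fails, keep a batch humid with fresh leaves and feeding-season day length, and retest weekly. Flight returning without muscle growth would support behavioural suppression.

Sample weekly around the first rains, because the clusters may disperse quickly. Take beetles for wetting and dissection from separate clusters so that you don't deplete or rouse those you are following.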